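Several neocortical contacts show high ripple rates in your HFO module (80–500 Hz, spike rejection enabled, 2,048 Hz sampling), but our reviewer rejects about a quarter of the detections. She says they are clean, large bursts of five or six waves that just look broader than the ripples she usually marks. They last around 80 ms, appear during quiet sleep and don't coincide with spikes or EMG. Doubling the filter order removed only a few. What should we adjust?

Adjust the minimum peak frequency for labeling an event a ripple. Five or six waves in 80 ms works out to about 60 to 75 Hz, so these are probably gamma bursts. Brief bursts have broad spectra, so large ones leak through even a steep 80 Hz edge, and as real oscillations they survive spike rejection.

Confirm this by measuring the peak frequency of 20 rejected and 20 accepted events in the unfiltered signal. Search from about 40 Hz upward, allowing for line noise and the background slope. Using the filtered trace or starting at 80 Hz hides the true peak. If they separate, measure every event this way and require a peak of at least 80 Hz for ripples. You can apply that to exported events if there's no suitable setting. Count the slower ones separately as gamma, since they may still mark epileptic tissue.

Failing that, raise the lower band edge to 90 or 100 Hz, accepting the loss of some slow ripples, and check against your reviewer's marks, as the strongest bursts may still get through. Leave the amplitude threshold alone, since these large bursts would survive an increase.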